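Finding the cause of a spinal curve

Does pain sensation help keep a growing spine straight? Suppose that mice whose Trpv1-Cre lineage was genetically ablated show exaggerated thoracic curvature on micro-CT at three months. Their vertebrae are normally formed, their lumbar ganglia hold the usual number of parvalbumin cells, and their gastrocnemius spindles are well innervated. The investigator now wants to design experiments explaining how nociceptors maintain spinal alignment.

Proprioceptors for the back, abdomen and limbs express different genes before birth. Some of those serving the back express Trpv1 in the embryo, which exposes them to this ablation. Their loss is a rival explanation for the curve and must be tested first.

The existing data cannot exclude it. The fall in a pooled count equals the subtype's share multiplied by the fraction killed. With back-type shares near 10% at L3-L4 and 60% in mid-thorax, losing half gives falls of only 5% at the first site and 30% at the second. The gastrocnemius would show nothing.

Compare mutants with littermates as follows, giving priority to the trunk samples.

1. Dissect T6-T9 and L3-L4 ganglia separately and count parvalbumin neurons per ganglion. Add Runx3 if possible, since some cutaneous mechanoreceptors also contain parvalbumin.
2. Label erector spinae and gastrocnemius for VGLUT1 and neurofilament. Record absolute numbers of innervated spindles and tendon organs in matched regions, because percentages overlook spindles that never formed.
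3. Label thoracic and lumbar cord for VGLUT1 and ChAT. Score boutons on motor neuron somata and proximal dendrites, keeping the median column (back) apart from the lateral column (limb). Lumbar sections offer both.
4. Resolve unclear counts by combining parvalbumin with in situ probes for Tox (back), C1ql2 (abdomen), or Gabrg1 plus Efna5 (limb). These are embryonic and neonatal markers, so validate them in adult controls.
5. Estimate the expected loss from the fraction of proprioceptors labeled at each level in a reporter cross. Adult TRPV1 staining will not show the lineage.

Fewer back muscle endings and median column boutons, alongside normal limb values, mean that the curve cannot be assigned to nociceptors alone. That pattern would not prove a proprioceptive cause, however. Neither the extent of killing nor its effect on posture has been established.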